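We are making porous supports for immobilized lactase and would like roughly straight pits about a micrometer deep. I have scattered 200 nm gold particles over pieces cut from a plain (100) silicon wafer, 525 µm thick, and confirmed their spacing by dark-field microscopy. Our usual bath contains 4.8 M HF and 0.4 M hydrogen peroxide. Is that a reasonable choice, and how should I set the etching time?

A hasty answer would slash your peroxide to prevent slits, slowing the etch to solve a problem you do not have. That problem arises in silicon only about 12–18 nm thick on buried oxide. There, the oxide appears to block downward progress while abundant oxidant keeps large particles cutting sideways, and round pores call for about 20 mM peroxide in concentrated HF.

Your pieces are solid silicon, 525 µm thick. The gold will have silicon beneath it throughout the etch, so ordinary bulk practice applies.

1. Calculate the molar ratio ρ = [HF]/([HF] + [H2O2]). Yours is 4.8/5.2, or about 0.92, comfortably above the customary 0.7 guideline for straight pores. Keep your bath.
2. Prepare it fresh from water, 49% HF and 30% H2O2 at 19:4:1 by volume. Work in a suitable hood with compatible plasticware, minimal volumes and your laboratory's full HF precautions. Skin exposure can be lethal, even when it is initially painless.
3. Etch three spare pieces for different times, such as one, three and ten minutes, at the same temperature and gold coverage. Rinse thoroughly and dry them, collecting the liquids as HF waste.
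4. Cleave each piece and examine its cross section by SEM. Measure the depth and direction of many pits, since individual particles can wander somewhat even in bulk material.
5. Inspect the top surfaces too. Expect openings roughly as wide as the particles, with gold lying at the bottoms of the pits.
6. Plot depth against time and read off the time for one micrometer, extending the series if necessary. Confirm that time on another piece before processing the batch.

The rate depends on doping, temperature and particle loading, so repeat the timing calibration whenever one of those changes.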